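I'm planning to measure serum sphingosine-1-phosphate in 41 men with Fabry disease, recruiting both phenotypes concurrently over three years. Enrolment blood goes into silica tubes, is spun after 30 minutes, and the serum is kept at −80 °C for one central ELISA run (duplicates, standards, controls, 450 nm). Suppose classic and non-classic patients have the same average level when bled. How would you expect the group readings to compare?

The absorbance at 450 nm reports antibody binding, usually through competition with S1P, so I first wonder what else could bind. Lyso-Gb3 shares the sphingosine backbone and is much higher in classic Fabry disease. However, it carries three sugars in place of the phosphate, and at roughly 0.1 micromolar it sits well below serum S1P, at roughly 1 micromolar. It would need substantial cross-reactivity to separate the groups, which I think unlikely.

Next I consider clotting, because platelets release S1P and raise serum values above circulating levels. Both groups get the same tubes and 30 minutes, so a bias would require a systematic difference in platelet number or release. Nothing here suggests one.

Could three years of storage matter? Once the cells are removed and the serum is at −80 °C, enzymatic production and breakdown are negligible. Any drift would also have to coincide with one phenotype being collected earlier, and concurrent recruitment makes that unlikely. Even a 10% loss over three years, with a three-month difference in mean storage, would shift the comparison by only about 1%.

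With equal true averages, I expect the classic and non-classic groups to read about the same, differing only by sampling and assay scatter.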